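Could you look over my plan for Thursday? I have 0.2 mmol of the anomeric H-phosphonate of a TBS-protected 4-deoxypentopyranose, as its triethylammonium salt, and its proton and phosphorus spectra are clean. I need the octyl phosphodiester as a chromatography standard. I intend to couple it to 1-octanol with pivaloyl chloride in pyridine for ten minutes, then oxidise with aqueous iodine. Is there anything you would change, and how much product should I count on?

Change the solvent to 2,6-lutidine, including in the iodine solution. With such a reactive sugar, pyridine can displace the activated anomeric phosphorus group, making an N-glycosyl pyridinium salt a major by-product. Lutidine's methyl groups hinder that attack.

Use 3 mL of dry lutidine, 1.0 mmol of octanol and 0.9 mmol of pivaloyl chloride. Allow about 22 hours at room temperature, stopping when ³¹P NMR shows complete coupling. Oxidise for an hour at 0 °C with 0.3 mmol of iodine in 2 mL of 50:1 lutidine/water. Budget for about 40% yield, though that estimate is untested for your sugar.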